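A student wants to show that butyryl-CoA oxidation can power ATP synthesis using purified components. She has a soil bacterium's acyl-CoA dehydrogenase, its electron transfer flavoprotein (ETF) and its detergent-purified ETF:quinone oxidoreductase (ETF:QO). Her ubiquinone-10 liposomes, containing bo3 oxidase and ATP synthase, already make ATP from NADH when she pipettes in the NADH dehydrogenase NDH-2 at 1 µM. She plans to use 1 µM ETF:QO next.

**1. When should ETF:QO go in?**

It should go in during reconstitution, before detergent removal. Treat 400 µL of liposomes (10 mg/mL) with 0.5% sodium cholate for 10 minutes on ice. Add about 200 µg ATP synthase, 35 µg bo3 oxidase and 120 µg ETF:QO, in that order. Incubate in 500 µL for 15 minutes at 4 °C, desalt cold, pellet at 100,000 × g for an hour and resuspend in 200 µL.

**2. Why can't she treat it like NDH-2?**

Tolerance of one enzyme does not predict tolerance of another, even in the same detergent. ETF:QO added to finished vesicles transfers electrons, but from about 0.5 µM it can impair ATP synthesis. Proton leak is likely, although whether detergent or protein insertion causes it is unknown.

**3. How does she know the new vesicles work?**

Batches made with and without ETF:QO should yield similar ATP from NDH-2 and NADH. With ETF and dehydrogenase present, butyryl-CoA should trigger oxygen uptake. She should then count only the ATP that gramicidin abolishes.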